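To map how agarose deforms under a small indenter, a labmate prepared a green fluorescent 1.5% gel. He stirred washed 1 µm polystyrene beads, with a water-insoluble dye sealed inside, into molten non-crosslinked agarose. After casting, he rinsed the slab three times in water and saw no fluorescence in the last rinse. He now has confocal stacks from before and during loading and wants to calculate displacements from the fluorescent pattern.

Soluble dye can linger unbound in agarose through weeks of aqueous washing, even when the washes look clean. This matters when a reactive dye has been coupled to the polymer and the leftovers could pass for attached label. Such material needs dissolving in DMSO, precipitating with acetone and soaking overnight in acetone, followed by a check that photobleached spots in the recast gel do not recover.

Here, however, the dye is sealed inside beads. No dye solution was added and no coupling reaction took place, so there is no unreacted label to remove. The beads are considerably larger than the typical pores of this gel and move with the network. His water rinses are sufficient, and the solvent treatment would only damage the polystyrene and extract its dye.

He should go ahead with the usual analysis. That means correcting stage drift against a fixed reference, matching beads or correlating small volumes between the stacks, and multiplying each shift by the calibrated voxel dimensions to obtain the displacement field.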